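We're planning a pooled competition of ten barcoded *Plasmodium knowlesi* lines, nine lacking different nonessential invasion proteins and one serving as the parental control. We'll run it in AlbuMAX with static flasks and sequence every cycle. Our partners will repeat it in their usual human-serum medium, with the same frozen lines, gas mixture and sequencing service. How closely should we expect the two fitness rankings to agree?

Your repeat changes the growth environment as well as the laboratory. Rankings are sure to survive such a change only if it affects all competitors alike, and mutants missing different genes need not respond alike. A reproducible biological difference can then look like a failure to replicate.

In your plan, the supplement changes along with the site. A knockout that seems harmless in your flasks could drop sharply in theirs, and you might blame their handling or discard your most interesting gene.

I therefore wouldn't count on agreement. In *P. falciparum*, an invasion-ligand knockout's cost can hinge on precisely this choice: the penalty for losing EBA-140 can be hard to detect in AlbuMAX and about nine times as great in serum. Yet some other loci matter more in AlbuMAX, and some equally in both. We don't know the cause, so I can't tell you which of your lines will move, if any.

Have each site run both media in parallel. Share the supplement lots, and make 0.5% AlbuMAX II and 10% compatible non-immune serum arms from one base, with matched erythrocytes. Let every line complete two cycles separately in each medium before pooling equally into replicate flasks. Follow each knockout's log ratio to the control for seven or eight cycles. Then judge replication by comparing sites within a medium, and supplement dependence by comparing media within a site.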